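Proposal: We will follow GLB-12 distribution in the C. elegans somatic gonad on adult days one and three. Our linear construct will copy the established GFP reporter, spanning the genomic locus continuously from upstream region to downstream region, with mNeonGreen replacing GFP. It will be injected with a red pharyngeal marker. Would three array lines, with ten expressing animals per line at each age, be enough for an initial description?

Review: These numbers assume that a new construct will inherit an older reporter's pattern. That assumption can fail when rebuilding removes a gene's interior, which may help specify where it is expressed. With glb-12, a coding sequence placed between the flanks alone lacks usable somatic gonad expression, probably because enhancers in the native introns are lost. No amount of replication would repair that.

Your construct, however, runs through the whole genomic locus. All four native introns are in place, and co-injecting them as fragments would supply nothing new.

Inject as proposed. Three independent lines are reasonable for a descriptive study, and give you sixty animals across the two ages. Keep imaging settings constant, and report each line separately, since arrays differ in copy number and mosaicism.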